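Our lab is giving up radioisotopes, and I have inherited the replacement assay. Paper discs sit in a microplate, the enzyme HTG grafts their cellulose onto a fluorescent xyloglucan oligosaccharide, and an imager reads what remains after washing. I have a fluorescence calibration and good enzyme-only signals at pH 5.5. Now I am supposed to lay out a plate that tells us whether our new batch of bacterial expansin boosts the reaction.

Most people would fill half the plate with expansin and half with buffer, all at HTG's optimum. But enhancement can disappear at precisely that pH, and changing the detector won't bring it back. With EXLX1, the benefit is slight at best at 5.5, moderate at 6–6.8 and greatest near 4.5. That knowledge comes from limited work on unpurified proteins, so I need to map our batch myself.

1. I'll divide the plate into pH 4.5, 5.5, 6.0 and 6.8 blocks, each with at least three wells per treatment. I'll put an electrode in larger mock mixtures to catch shifts from storage buffers.
2. Each block gets untreated discs and discs pretreated with 6 M NaOH, which HTG uses more readily.
3. Per 20 mg of paper, I'll apply 20 µL with 0.4 µg expansin or matched buffer, then 10 µL with HTG, fluorescent acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin. I'll keep our established acceptor concentration.
4. The sealed plate stays at 22°C. Pilot sampling through 24 hours will set a dose and duration that keep every block linear.
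5. I'll stop with formic acid and wash until inactivated-enzyme discs reach a steady background. I can't assume the dye tolerates hot 6 M NaOH, so I must validate the wash. All discs will finish in the same buffer, since fluorescence itself can depend on pH.
6. After subtracting those blanks, I'll convert signals to rates and compare treatments within each block by both division and subtraction. Division alone flatters blocks where HTG is slow.

A second plate, at whichever pH responds, will test specificity. I want increasing stimulation over 0, 0.4 and 0.8 µg expansin, nothing from expansin alone, and an effect that withstands excess albumin. A separate assay on soluble xyloglucan should show no boost.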